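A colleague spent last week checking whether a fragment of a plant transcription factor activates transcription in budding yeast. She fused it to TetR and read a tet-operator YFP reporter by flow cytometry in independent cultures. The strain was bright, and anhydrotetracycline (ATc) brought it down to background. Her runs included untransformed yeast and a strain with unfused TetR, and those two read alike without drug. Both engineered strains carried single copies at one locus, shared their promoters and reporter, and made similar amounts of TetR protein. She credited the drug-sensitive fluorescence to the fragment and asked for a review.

Look first at the untreated strain carrying unfused TetR. It is no brighter than untransformed yeast, so her interpretation holds.

Crediting a domain with everything ATc removes goes wrong when TetR drives the reporter unaided, as it can in Plasmodium berghei. The drug releases the whole fusion from the operators, and the lost signal then includes TetR's own share. Here that share is undetectable, in a strain matched for copy number, locus, promoters, reporter and protein level. There is no TetR baseline to take away.

She can finish the analysis as planned. For each independent experiment, she should subtract the treated mean from the untreated mean, then report the average difference with its uncertainty. Because the treated fusion and unfused TetR both sit at background, this is effectively the fusion's excess over TetR alone, and her existing runs let her test its significance. Dividing by the background-corrected TetR signal would only give an unstable ratio, since that value is near zero. Her conclusion applies to yeast and needs no further strains.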